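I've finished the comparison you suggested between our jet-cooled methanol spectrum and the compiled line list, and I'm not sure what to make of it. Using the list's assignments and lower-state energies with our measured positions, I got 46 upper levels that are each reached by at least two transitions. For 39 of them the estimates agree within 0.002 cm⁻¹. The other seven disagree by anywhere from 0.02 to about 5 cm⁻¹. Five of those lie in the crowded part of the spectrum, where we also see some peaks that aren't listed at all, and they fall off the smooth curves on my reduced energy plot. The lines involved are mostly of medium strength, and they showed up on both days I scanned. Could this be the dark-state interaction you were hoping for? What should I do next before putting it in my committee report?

Possibly, but the seven disagreements point first to assignment problems. A dark state shifts an upper level equally for every transition reaching it, so the estimates should still agree. Mixing could, however, have produced extra lines that the list misassigned. The 39 good levels support your calibration, and repeatability shows that the peaks are real without confirming their labels.

I'd work through these in order:

- Check the bookkeeping, especially A/E species, the sign convention for K and a common energy zero. Errors of several cm⁻¹ suggest wrong labels or lower energies, while 0.02 could be a blend, so inspect those widths.
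- See whether any large disagreement equals an upper rotational spacing, roughly 1.6J cm⁻¹. If so, the list may have a wrong P/Q/R label, which files a good energy under the wrong upper J. Find the line in the list's original source by lower state, wavenumber and intensity, correct any wrong branch and regroup.
- Try reassigning. Take each transition in turn as correct, predict its partners from lower-state differences, and search your peaks, including unlisted ones, within 0.002 cm⁻¹. Require sensible intensities at your jet temperature and ideally a third line, because crowding breeds coincidences.
- Redraw the reduced energy plot. Levels that return to the curves were simply misassigned. Consistent levels that stay displaced are perturbation candidates, especially with a second level nearby sharing the intensity and shifts that reverse sign across a crossing.
- If unlisted peaks remain, rescan with a leaner methanol mixture, since clusters fade faster than the monomer.

For the committee, you can already write: "Combination differences confirm 39 of 46 upper levels within 0.002 cm⁻¹. Seven have unresolved assignments, five in a congested region being examined for possible perturbations."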